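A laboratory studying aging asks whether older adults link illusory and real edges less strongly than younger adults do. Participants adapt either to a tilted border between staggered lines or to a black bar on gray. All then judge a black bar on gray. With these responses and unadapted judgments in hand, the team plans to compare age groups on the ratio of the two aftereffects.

Start with the responses, described by P(clockwise) = 1/(1 + exp(−a(x − b))) at orientation x. Without adaptation, b equals some background-dependent bias c. With adaptation, b = c + A. Subtraction on the same background therefore isolates the aftereffect A.

As an illustration, write A = K × T × S, where K is the bar-to-bar effect, T is transfer between contour types, and S equals 1 for matching backgrounds and less otherwise. The planned ratio gives T × S. Lines followed by gray lower S even at equal mean luminance, so a small ratio cannot establish a small T.

Recovering T requires bringing S toward 1. Hence, draw the test bar over copies of the inducers, unstaggered and placed midway between their original positions. Include interrupted lines to check intersections. To expose S, also test on equally luminous gray and orthogonal lines, each with its own baseline. Compare shifts within participants, checking a for changes in difficulty.

The product is only bookkeeping, since evidence is slight and no similarity scale exists. Measure the background's influence in each age group.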